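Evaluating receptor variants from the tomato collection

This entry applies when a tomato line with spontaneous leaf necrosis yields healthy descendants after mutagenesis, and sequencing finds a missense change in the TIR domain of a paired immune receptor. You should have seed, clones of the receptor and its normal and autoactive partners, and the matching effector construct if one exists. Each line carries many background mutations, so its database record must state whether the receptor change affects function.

A substitution can abolish signaling by an isolated TIR domain while leaving the overexpressed receptor pair able to kill cells. We therefore require results from both formats for every record.

1. Establish a tagged wild-type TIR fragment that consistently kills Nicotiana tabacum tissue. Loss of death is meaningful only against this baseline. If no fragment is autoactive, or the change lies outside it, mark the fragment test as inapplicable.

2. Clone each change into both the fragment and the complete receptor, so that no variant is cleared on the pair alone.

3. Express each fragment without partner or effector, and score after about three days. Leaves vary, so each needs wild-type fragment and GFP-only patches. Add a known neutral variant where possible, because it is not established how often fragments fail over harmless changes.

4. Express each complete receptor with the autoactive partner and, separately, with the normal partner plus effector. Keep the mixtures apart because the normal partner may suppress autoactivity. Death with both triggers does not excuse skipping step 3, as both can miss the same defect.

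5. Harvest both formats for immunoblotting before collapse. This distinguishes faulty signaling from poor accumulation.

6. Enter "impaired" when either format reproducibly gives less death at normal protein levels. Failure in both is the firmest evidence. For failure of the fragment only, add "TIR signaling defect not detected in the full-length assay." Reserve "candidate passenger" for variants active in both.

7. Check discordant variants and candidate passengers in tomato, because a tobacco patch cannot establish why a line recovered. If the autoactive allele is recessive, cross the line to a partner knockout and to a double knockout. Only the first supplies a working receptor, so stunted, defense-expressing offspring there, with healthy offspring from the second, identify the receptor mutation as the cause.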